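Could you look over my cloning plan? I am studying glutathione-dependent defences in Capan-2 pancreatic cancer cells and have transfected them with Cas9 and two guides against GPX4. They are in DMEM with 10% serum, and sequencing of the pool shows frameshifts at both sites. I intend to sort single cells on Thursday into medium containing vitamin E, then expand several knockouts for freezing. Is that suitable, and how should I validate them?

Go ahead with vitamin E, using 10 µM from sorting through routine culture. Cells without GPX4 die by ferroptosis, and a lipid-soluble antioxidant interrupts the lipid peroxidation responsible.

A different medium is needed when the deleted gene is GCLC. Those pancreatic cancer cells cannot synthesise glutathione and die largely by apoptosis, so they are cloned in fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol. Your guides target GPX4, leaving glutathione synthesis intact. Extra glutathione would not replace the missing enzyme, so that recipe does not apply.

1. Put the pool into vitamin E now, so that you do not lose edited cells before Thursday. A 10 mM α-tocopherol stock in ethanol, diluted 1:1,000, gives the right concentration. Protect the stock from light.
2. Fill the collection plates with the same medium, and include vitamin E in the sorting buffer. Sort some parental cells too, to learn the line's ordinary cloning efficiency.
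3. Refresh the medium every two to three days, and keep the supplement present whenever you passage or thaw cells.
4. Expand colonies of various sizes. Confirm disruption of all alleles by sequencing and loss of GPX4 by immunoblotting.
5. Wash each confirmed clone and replate it with and without vitamin E. Follow viability and BODIPY C11 oxidation, sampling early as well as over the next few days. Include parental cells and a ferroptosis-positive control. Expect withdrawal to cause lipid oxidation and death, with vitamin E preventing both.
6. Freeze early passages, and record the supplement on the stock sheet.

Results can vary between labs and lines, so confirm that protection lasts in yours. Seed 1,000–3,000 knockout cells per 60 mm dish in the supplemented medium, and look for colonies at days 10 and 17 before committing to larger experiments.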